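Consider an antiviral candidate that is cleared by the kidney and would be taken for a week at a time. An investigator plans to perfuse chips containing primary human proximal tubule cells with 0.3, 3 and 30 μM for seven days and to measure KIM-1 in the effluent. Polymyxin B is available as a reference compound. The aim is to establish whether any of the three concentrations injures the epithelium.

The experiment needs a direct count of cells as well as the released marker. C14 benzalkonium chloride, for example, can kill primary cells in Nortis chips without clearly raising KIM-1, although polymyxin B raises it. The antiviral may or may not behave this way, and a successful reference compound cannot decide the matter.

First, run all three concentrations alongside vehicle and 1 μM polymyxin B. Use several chips per condition, since the chip is the replicate, and collect effluent daily for KIM-1.

Second, stain those same chips on day seven. Prepare 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 in PBS containing calcium and magnesium. Pass this through the lumen at 5 μL/min for 20 minutes, and incubate for 10 minutes at 37 °C. The dyes mark live cells, dead cells and all nuclei, respectively. Include every concentration, so that each marker result has its own count.

Third, select at least three regions per tubule at random and calculate

percent viability = 100 × (nuclei − dead cells) / nuclei.

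This percentage describes only the cells still attached. A badly depleted tubule may have excellent viability among its survivors, so total nuclei must also be compared with vehicle.

Fourth, establish exposure. Quantify the antiviral and its metabolites by LC–MS/MS in inlet medium and effluent, and run a cell-free chip to estimate losses to the device. An intact tubule says little about a drug that never reached it.

Finally, read the results together. Where cells die or disappear without a KIM-1 rise, trust the counts, and add a known amount of KIM-1 to the effluent to test assay recovery. Such a result shows injury in the chip, though it does not establish harm in people. Report no detectable injury at a concentration only when the marker and the counts are both negative and exposure has been confirmed.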